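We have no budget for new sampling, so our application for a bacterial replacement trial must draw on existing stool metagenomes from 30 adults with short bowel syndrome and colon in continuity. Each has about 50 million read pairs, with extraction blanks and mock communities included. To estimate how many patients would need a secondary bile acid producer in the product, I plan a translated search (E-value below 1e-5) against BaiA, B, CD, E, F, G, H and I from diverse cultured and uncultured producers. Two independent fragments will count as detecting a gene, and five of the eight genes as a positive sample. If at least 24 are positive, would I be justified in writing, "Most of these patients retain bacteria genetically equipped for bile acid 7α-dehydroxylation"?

The claim requires a positive sample to be good evidence of the bai pathway. Depth seems adequate for moderately rare producers. An organism at 0.01% of 50 million pairs contributes 5,000, or one to two per kilobase of a typical genome, which is around the detection threshold. Missing rarer ones would only make a claim about "most" conservative. The blanks and mock communities should reveal substantial contamination or extraction failure.

What else could satisfy the rule? BaiA is a short-chain dehydrogenase, BaiB a CoA ligase, BaiCD and BaiH flavin oxidoreductases, BaiF a CoA transferase, and BaiG a major facilitator transporter. Six of the eight therefore belong to families widespread in bacteria that cannot 7α-dehydroxylate. An E-value of 1e-5 is evidence of shared ancestry, and a conserved stretch from a protein with another function can readily meet it. A sample could thus pass without any match to BaiE, the pathway's characteristic dehydratase.

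Requiring two fragments and five genes offers little protection. A nonproducer at 10% abundance supplies over a thousand fragments per gene, so even a small matching fraction suffices, and the five genes can come from different organisms. Diverse producer references improve sensitivity but give those reads no better match to go to. Blanks cannot expose the error, because the DNA really is in the stool.

This matters especially in short bowel syndrome, where lactobacilli and enterobacteria often dominate and the relevant anaerobes may be depleted. E. coli alone carries relatives of most of these families. I would expect that 24 or more samples could pass even if few contained a producer, leading the application to understate the need for one in the product.

The sentence would not be justified by this search, but the remedy needs no new samples. I recommend reclassifying the hits competitively against both true Bai proteins and their relatives with other functions, counting a sample as positive only when it has specific matches to several genes including baiE. The cutoffs should first be calibrated on simulated reads at the same depth from nonproducer communities, with and without a rare producer added. The application should then report the prevalence from that analysis, together with its detection limit.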